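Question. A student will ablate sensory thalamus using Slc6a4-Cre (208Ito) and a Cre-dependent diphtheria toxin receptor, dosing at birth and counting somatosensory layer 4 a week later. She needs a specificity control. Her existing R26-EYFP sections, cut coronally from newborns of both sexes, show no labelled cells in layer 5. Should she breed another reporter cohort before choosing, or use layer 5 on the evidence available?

Model answer. She is relying on a single survey to say which cells a label excludes. That becomes risky when the survey and the intervention concern different stages, because additional populations may be marked at the stage that was never examined. With this driver, layer 6 looks negative at one week although it is faintly positive at birth. Newborn dosing removes about half of its Tbr1-positive neurons, probably directly, so a late map would suggest a damaged layer as the control.

Her sections, however, come from newborns, and so already describe the age of dosing. Layer 5 is unlabelled then, and shows no detectable loss with this driver and schedule. Another cohort would repeat what she has. She should use layer 5, counting fixed-width strips against toxin-treated Cre-negative littermates as usual.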